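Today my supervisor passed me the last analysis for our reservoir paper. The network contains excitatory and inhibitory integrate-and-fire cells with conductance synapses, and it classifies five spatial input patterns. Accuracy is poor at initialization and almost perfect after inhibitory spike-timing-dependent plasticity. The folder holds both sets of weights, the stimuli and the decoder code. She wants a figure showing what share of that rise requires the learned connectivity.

What would the network achieve if it had the final amount of inhibition and had never learned anything? That is the comparison my figure needs. Shuffling is tempting because it preserves the histogram, but the large inhibitory weights grew where drive was large. Scattering them could make some cells fire uncontrollably, and I would be counting an injury I caused as a benefit of learning.

I will begin by computing g = (G_I τ_I |V_rest − V_I|)/(G_E τ_E |V_rest − V_E|) at both checkpoints. The G terms are mean peak conductances with weights folded in, the τ terms are decay times, and the voltage differences run from rest to each reversal potential. An unchanged g would leave little to match.

Next comes the control itself. Its weights must come from our initializer, as resampling the trained histogram would just be shuffling again. I will scale inhibition by g_trained/g_initial, lock the synapses, and replay our stimuli. Only inhibition was plastic, so excitation needs no adjustment.

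Before decoding, I must establish that control and trained activity are comparable during stimulation. I will plot rates, interval coefficients of variation, pairwise correlations and the variance carried by the first few principal components. If the regimes differ, I will scan g and pick the closest activity without looking at accuracy.

I will still make a copy shuffled within connection types and give it the same plots, since they may explain any collapse.

The figure will then show four frozen networks, each with a freshly fitted readout scored on unseen trials. Its headline will be F = (trained − control)/(trained − initial), with uncertainty across seeds. F could well be close to zero, meaning balance suffices here however badly the shuffled copy does. A clearly positive F with similar dynamics would favor learned structure.

Our almost perfect accuracy could hide a difference, and I have little basis for generalizing, so I will add a panel with more overlapping patterns.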